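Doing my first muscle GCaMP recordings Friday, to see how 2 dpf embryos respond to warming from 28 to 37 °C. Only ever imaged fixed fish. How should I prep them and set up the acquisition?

Mount them in agarose, without tricaine during the recording, because it blocks the neural drive to muscle and can remove the signals you want. I'd stop movement with a myosin inhibitor, which largely spares calcium transients.

1. Rehearse the heating before Friday with a fine thermocouple in agarose at the embryo's position, since the sample can lag well behind the controller. Aim to reach 37 °C in about five minutes.

2. Pick healthy, moderately bright embryos and dechorionate any that haven't hatched. If you sort or mount in tricaine, wash it out for 20 to 30 minutes.

3. Try about 50 µM para-aminoblebbistatin or 50 to 100 µM BTS for 30 minutes, titrating on spares and checking the heartbeat. Keep it in the bath. Avoid ordinary blebbistatin, which is phototoxic in blue light. Agarose alone also works, with more motion artifacts, whereas bungarotoxin blocks nerve-driven muscle signals.

4. Mount them on their sides in a glass-bottomed dish in 1.2 to 1.5% low-melting agarose, cooled to about 30 °C so you don't heat shock them early. Cover with E3 once set.

5. Use widefield or spinning disk at 10x with GFP settings. Start at 20 frames per second, 20 to 40 ms exposure and 2 by 2 binning. Keep the light low and leave plenty of headroom for flashes. On a point scanner, crop to a few somites for speed.

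6. Let them settle for ten minutes, then record five minutes at 28 °C, the ramp, ten minutes at 37 °C and the cooldown, logging temperature throughout. Warming shifts focus, so use focus lock or refocus between 30-second clips.

7. Measure background-subtracted ΔF/F per somite and compare event rates and durations. GCaMP brightness and kinetics depend on temperature, so use a rolling baseline and interpret slow shifts cautiously.

Aim for six to eight embryos, each heated only once, plus controls held at 28 °C. Start by touching a spare embryo's tail to confirm that you can see a flash.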